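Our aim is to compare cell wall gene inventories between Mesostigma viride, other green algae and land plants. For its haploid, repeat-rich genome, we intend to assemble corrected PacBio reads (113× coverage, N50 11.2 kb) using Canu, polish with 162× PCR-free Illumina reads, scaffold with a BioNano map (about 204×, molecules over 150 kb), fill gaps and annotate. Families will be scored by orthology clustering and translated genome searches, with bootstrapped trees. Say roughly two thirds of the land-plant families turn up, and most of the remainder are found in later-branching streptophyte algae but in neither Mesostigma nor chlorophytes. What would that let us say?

If this ended in a wrong conclusion despite good assembly statistics, I would look first at the step where "not found" becomes "absent". Repeats can break or collapse an assembly, and neither polishing nor an optical map guarantees that omitted genes come back. To create your pattern, though, the assembly would have to lose every recognisable member of many families. With 113× long reads from a haploid genome, the unresolved sequence should mostly be long repeats, and translated searches will recover fragmented or unannotated genes. A few misses are plausible, but anything near a third of the families is very unlikely. Searching the PCR-free Illumina reads directly would check the absences you care most about.

Sequence divergence could also hide a homologue, and bootstrap support says nothing about sequences that never entered the tree. That matters for short or repetitive wall proteins, but much less for glycosyltransferases and hydrolases with conserved catalytic domains. It might change individual calls without changing the pattern.

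The remaining issue is that a real absence can reflect loss. Absence from chlorophytes makes a later origin the simpler explanation, although a family could have arisen in the earliest streptophytes and then been lost in Mesostigma, which has scales instead of a conventional wall. Including its relative Chlorokybus would help identify such cases.

You could therefore say that the land-plant cell wall gene inventory was assembled in stages. Roughly two thirds of the families surveyed were already present in the common ancestor of Mesostigma and land plants, and most of the rest probably arose or were acquired in streptophyte algae after that split, before land plants appeared. Treat the ancestral share as an approximate minimum, and keep the claim to gene families, since their presence doesn't establish which polymers an alga makes.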